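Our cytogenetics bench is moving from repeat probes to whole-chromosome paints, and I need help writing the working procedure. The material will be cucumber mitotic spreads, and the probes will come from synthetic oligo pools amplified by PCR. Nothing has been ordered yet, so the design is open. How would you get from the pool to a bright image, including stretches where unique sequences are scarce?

The choice that matters most is to use four labelled secondary oligos with the double-stranded product: both flank sequences and both reverse complements.

One per flank looks sensible, because complementary oligos anneal in solution. However, the two probe strands offer four different binding sequences, and annealing does not cancel the benefit of supplying them all. On cucumber mitotic chromosomes, four secondaries give a brighter paint than two and reveal more detail where coverage is sparse. The result is comparable to single-stranded probes with two secondaries, so you can leave out single-strand preparation.

1. Design each library member as a 42-nt genomic segment between two different 35-nt non-genomic flanks, with 20-nt primer sites outside those. Include the unique oligos available in your difficult stretches, since regions with none stay dark.

2. Order the two flanks as 33-mers, dropping the 2 nt nearest the genomic segment, and order the reverse complement of each. Have all four labelled at both ends with the probe's dye. For two colours, give the second pool different flanks and its own set, making eight secondaries.

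3. Amplify the pool with unlabelled outer primers.

4. Reamplify with 20-nt flank primers labelled with TAMRA or FAM. Column-purify the product and keep it double-stranded.

5. Premix the secondaries as a 10 μM working solution.

6. For each slide, combine 10 μL deionized formamide, 2 μL 2× SSC, 1 μL probe, 1 μL secondary mix and 4 μL 50% dextran sulphate. The SSC really is 2×, although conventional mixes use 20× stock here.

7. Denature the complete mixture, with the probe and all four secondaries in the same tube, and apply it to your prepared slides.

8. Hybridize overnight at 37 °C, wash as you normally do, and image in the channel for your dye.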